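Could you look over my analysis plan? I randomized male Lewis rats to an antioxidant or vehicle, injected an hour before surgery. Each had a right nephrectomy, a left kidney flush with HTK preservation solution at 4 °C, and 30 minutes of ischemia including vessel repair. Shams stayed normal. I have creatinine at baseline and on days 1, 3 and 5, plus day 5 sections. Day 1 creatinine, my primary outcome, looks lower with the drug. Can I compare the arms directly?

A hasty review would wrongly dismiss this as a drug rescuing damage from a poorly chosen flush. That worry belongs to saline, which, even cold, can leave a rat kidney worse off for longer than 30 minutes of warm clamping with the blood left in. Reports on that effect are mixed, and anyone using saline should check it against clamping alone. Your kidneys received HTK at 4 °C, already the choice for limiting flush injury, and both arms had the same operation. Go ahead with the direct comparison.

1. Confirm from the surgical records that flush volumes and ischemia times were similar between arms.
2. Compare day 1 creatinine with a two-sided Welch test, and report the difference with its 95% confidence interval.
3. Describe recovery through day 5 with a repeated-measures model.
4. Have necrosis scored blind, and account for every death or exclusion.

You need no additional fluid or temperature groups. If the difference holds, conclude that the antioxidant reduced early dysfunction in this HTK-flushed model.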